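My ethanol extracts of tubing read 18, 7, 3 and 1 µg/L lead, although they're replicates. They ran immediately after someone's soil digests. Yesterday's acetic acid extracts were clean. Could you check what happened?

This looks like carryover from the soil digests, assuming 18, 7, 3 and 1 was the run order. I can't see your run data, but that steady decline is typical of washout. Ethanol may also be freeing deposits that the aqueous rinse left behind, so don't report or average these values.

1. Check the log for the soil lead levels, any intervening blank and falling signal within the first extract's readings. Look at the internal standard too, since drift on switching to ethanol is the next likeliest cause.
2. Rinse with 2 to 5% nitric acid for 10 to 15 minutes, then run blanks matched to your samples' ethanol and acid content until they are low and steady. A clean aqueous blank alone won't settle it. Never add concentrated nitric acid to undiluted ethanol.
3. Rerun fresh aliquots in reverse order, with blanks between them and matched standards. The probe may have contaminated the original tubes.

If all four now agree at a low level, the problem was in the run. If they agree well above a procedural blank, accept the result despite yesterday's clean extracts, since some elastomers release more lead into aqueous ethanol than into acid. If only the same extract still reads 18, suspect its vessel or that piece of tubing, and repeat the extraction with a procedural blank. Should the blanks stay high, replace the pump tubing and clean the probe, nebuliser and spray chamber, then the cones if you use ICP-MS.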